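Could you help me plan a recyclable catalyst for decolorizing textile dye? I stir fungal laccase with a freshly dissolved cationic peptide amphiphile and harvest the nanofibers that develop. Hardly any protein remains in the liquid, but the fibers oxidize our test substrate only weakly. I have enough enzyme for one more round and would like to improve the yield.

Capture looks adequate, so extra peptide is unlikely to help. Unassembled molecules may be inhibiting your laccase. That needs testing for this enzyme, so compare small aliquots with buffer, fresh peptide, and isolated fibers at matching peptide levels. If only fresh peptide suppresses activity, build the support first. Leave 2.5–5 mM peptide at room temperature for three days, sediment it at about 400,000 g for an hour, and discard the liquid containing residual monomer. Bind laccase to the resuspended fibers for 16–20 hours at 4 °C, then collect and assay them.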